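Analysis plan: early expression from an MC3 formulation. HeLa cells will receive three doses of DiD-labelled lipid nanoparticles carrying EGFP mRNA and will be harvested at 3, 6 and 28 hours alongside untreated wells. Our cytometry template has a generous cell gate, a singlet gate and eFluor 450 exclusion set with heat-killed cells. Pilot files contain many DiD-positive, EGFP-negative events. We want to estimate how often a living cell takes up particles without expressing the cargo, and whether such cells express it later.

A quick count of that quadrant could report dying cells as living cells with poor endosomal escape. Within hours, lipid nanoparticles can create a damaged population with low forward scatter (FSC), nearly normal uptake and almost no expression. eFluor 450 may pass about half of it as live, which heat-killed controls will not reveal. We will therefore proceed as follows.

1. After removing debris and doublets, we will compare FSC against side scatter in treated and untreated wells. Any population with lower FSC and similar side scatter will get its own gate.
2. We will stain unfixed aliquots with 5 µg/mL propidium iodide (PI) and titrated Annexin V in calcium-containing binding buffer for 15–30 minutes in the dark at room temperature, dilute with that buffer and acquire without washing. If channels clash, parallel wells will receive unlabelled particles with non-fluorescent cargo.
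3. Live cells will be the stain-negative members of the main population. We will use eFluor 450 alone only if it matches PI/Annexin V on particle-treated cells. Evidence for its shortfall is limited to HeLa cells at a 1:2,500 dilution, so our conditions need their own check.
4. Most importantly, we will back-gate DiD-positive, EGFP-negative events onto scatter. Those in the low-FSC, stain-positive population will be reported as damaged or dying, without assigning their failure to escape or translation. Only healthy cells will be candidates for delay or poor escape.
5. We will calculate contamination of the original live gate as h = (d − e)/(1 − e), where d is the damaged fraction of singlets and e is the fraction of singlets the dye removes.
6. At every dose and time, we will report each population's frequency, absolute count, uptake and expression. Because cells can be lost, fewer negatives at 28 hours will not by itself show that they caught up.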